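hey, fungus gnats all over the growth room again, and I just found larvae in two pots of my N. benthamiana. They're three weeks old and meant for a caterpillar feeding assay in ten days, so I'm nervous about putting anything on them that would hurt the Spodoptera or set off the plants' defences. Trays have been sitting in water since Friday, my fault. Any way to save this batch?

Yes, you can very probably save them, since a few larvae rarely do much harm at three weeks. Empty and scrub the trays today, then let the top couple of centimetres of compost dry between waterings, stopping short of wilting.

- Remove the two infested pots and assume the others have some eggs.
- Put yellow sticky traps at pot height to catch adults.
- Drench all pots, controls included, with Steinernema feltiae nematodes at the label rate, usually about 500,000 per square metre, and keep the compost just moist afterwards. They can infect Spodoptera, so keep them off the foliage and use clip cages or detached leaves. If your caterpillars must roam the pots, rely on drying and traps alone.

Avoid neem and systemic insecticides, which can reach the leaves and affect feeding. I'd skip Bti too, as even a small effect on caterpillars would complicate your assay.

To check progress, lay raw potato slices on the compost and count the larvae underneath after 48 hours. Tip out a spare plant as well, because waterlogging may have done more harm than the gnats. Firm white roots are fine, while soft brown ones mean rot.

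On assay day, drop any wilted or stunted plants and randomise the rest across treatments by tray. Sow a backup batch today, in another room if possible.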